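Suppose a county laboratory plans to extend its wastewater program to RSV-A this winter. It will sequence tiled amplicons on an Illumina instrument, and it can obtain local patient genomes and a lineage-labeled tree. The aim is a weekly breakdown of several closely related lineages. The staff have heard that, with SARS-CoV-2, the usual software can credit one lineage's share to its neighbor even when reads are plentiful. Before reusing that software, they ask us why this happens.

The effect they heard about is real. Freyja represents each lineage by one barcode, the mutations at its root. For SARS-CoV-2, that misallocates abundance between neighbors even at good depth, and can hide a common parent behind its child. The likeliest reason is that circulating genomes have moved away from their roots and carry some of a neighbor's mutations. You also get false minor lineages, which could reflect either that mismatch or overfitting.

WEPP instead fits individual genomes, called haplotypes, from a mutation-annotated tree. On short-read SARS-CoV-2 mixtures, expect about a fifth of the error. The tree must be complete, labeled and current, since neither tool finds a lineage it lacks. Selection, pruning and refitting belong to the procedure, and the defaults offer one workable setup.

First, mask bases below Phred 20 and Illumina alleles below 0.5%. Second, place reads on the tree by parsimony and greedily choose up to 300 haplotypes. Third, add at most 50 neighbors apiece, for about 5,000 candidates. Fourth, find the proportions that minimize depth-weighted absolute differences between observed and predicted allele frequencies. Fifth, merge haplotypes below 0.5% into their nearest candidate, rarest first, and refit. Sixth, add up to 500 neighbors within two mutations of each survivor, and repeat fitting, merging and expansion until stable, for ten rounds at most. Only then do you sum by lineage.

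Now, should our county switch? WEPP is accurate on simulated RSV-A, but barcodes might serve this virus well enough. Have the staff withhold their local genomes from the tree and simulate mixtures from them at their usual depth and quality. They should compare Freyja, Freyja with 0.5% pruning and refitting, and WEPP against the known proportions, then adopt the simplest one that is accurate.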